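A hasty reader, seeing mouse brain sections left blank by two different antibodies, would declare their target absent. But a long proline-arginine repeat protein can escape both stains while remaining detectable in denatured extracts. Possibly it folds in a way that keeps either antibody from gaining a hold.

Agreement can manufacture a presence, too. On protein blots, antibodies bought from separate companies may all highlight one wrong band, probably because they recognise much the same stretch of protein and make the same mistake. In both cases, apparently separate witnesses have a weakness in common.

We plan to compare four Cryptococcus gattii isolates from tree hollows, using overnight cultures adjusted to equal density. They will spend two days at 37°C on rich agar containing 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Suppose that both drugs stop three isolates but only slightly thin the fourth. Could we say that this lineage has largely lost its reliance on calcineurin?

That claim counts two observations as independent, although one fault could generate both. Each drug, like each stain, has to reach its target in effective amounts. Using different partner proteins offers no more guarantee of independence than using different antibody suppliers, since poor entry, export or scarce partners could hamper both. The fourth isolate would then seem more self-sufficient than it is.

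Treat its weak response as a probable lower bound, and expect deleting calcineurin to be more damaging. Incomplete inhibition is the likely explanation for such gaps, though its basis is untested. Obtain two independent catalytic-subunit deletions per isolate and compare each, untreated, with its parent at 24°C and 37°C. Should the fourth isolate's mutants still lead on plates, withhold the evolutionary claim until you have triplicate shaken growth curves lasting up to 96 hours. In broth, they may be as impaired as the rest.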